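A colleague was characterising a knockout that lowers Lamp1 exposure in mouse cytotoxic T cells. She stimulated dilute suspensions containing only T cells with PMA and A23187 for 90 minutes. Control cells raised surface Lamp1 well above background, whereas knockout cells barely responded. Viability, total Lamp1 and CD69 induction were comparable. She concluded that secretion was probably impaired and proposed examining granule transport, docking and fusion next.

Go ahead with the granule experiments, starting with imaging of delivery and fusion at the membrane. Failed drug rescue is ambiguous when the missing secretion depends on targets, because the drugs bypass TCR signalling without replacing integrin-mediated contact. Her suspensions contained no targets, and the controls responded clearly, so poor target attachment cannot explain the difference. The usual secretory interpretation is appropriate. Laboratories report mixed results on how much secretion these drugs elicit alone, so she should keep checking that response against unstimulated controls in each repeat.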